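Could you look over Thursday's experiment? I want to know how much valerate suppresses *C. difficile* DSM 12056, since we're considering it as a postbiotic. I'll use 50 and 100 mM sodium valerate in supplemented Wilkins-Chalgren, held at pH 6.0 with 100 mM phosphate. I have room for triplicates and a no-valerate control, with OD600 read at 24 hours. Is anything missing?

Add a phosphate series. At your pH, this strain tolerates 100 mM phosphate alone, but that amount turns propionate's partial inhibition into almost no growth, for reasons still unsettled. Valerate cultures also tend to be thinner with phosphate, and your control would miss any interaction.

Run 0, 50 and 100 mM valerate at 0, 10, 50 and 100 mM phosphate. Divide each OD by its phosphate-matched, valerate-free control, and record pH before and after. If the ratios stay level, keep your recipe. Otherwise, exclude pH differences, then try the weakest buffer that holds pH and verify that the shift goes away.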